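Anyone who counts the CD4-positive lymphocytes in rat spleen as T cells will get too many. The rule comes from mice, whereas in rats most B cells of the spleen's marginal zone carry CD4 too. The staining is real, but exclusivity in one setting does not guarantee it in another.

**Exercise**

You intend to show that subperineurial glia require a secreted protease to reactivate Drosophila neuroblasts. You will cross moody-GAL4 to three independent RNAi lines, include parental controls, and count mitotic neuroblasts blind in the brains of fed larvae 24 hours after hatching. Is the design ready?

**Solution**

Every knockdown depends on one tool to pick out the cells, so their agreement cannot test its selectivity. Read moody-GAL4 for CD4, subperineurial glia for T cells, and neuropil glia for the unexpected B cells. At this stage the driver labels most subperineurial glia and almost half of neuropil glia. A requirement in the latter would be mistaken for one in the former.

Add a UAS-histone-RFP cross, reared identically, and stain for Repo. Classify all glial nuclei by position and morphology, expecting about 95–100 per hemisphere, including roughly 34 neuropil glia. Record the labelled share of each subtype. Attribute any phenotype to "moody-GAL4-expressing cells, including subperineurial and some neuropil glia", until verified drivers or GAL80 separate the two.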